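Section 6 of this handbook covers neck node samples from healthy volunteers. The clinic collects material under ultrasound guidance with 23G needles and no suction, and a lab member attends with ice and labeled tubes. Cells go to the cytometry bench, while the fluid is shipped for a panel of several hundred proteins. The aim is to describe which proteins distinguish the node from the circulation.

1. Request two passes with fresh needles, because the first, though often clearer, tends to give weaker, less consistent profiles.
2. Flush each needle with 1 mL of ice-cold PBS. Keep subsequent flushes separate to avoid dilution.
3. Spin at 400 g for five minutes to remove cells, and ship the second pass's first supernatant, regardless of color.
4. Process a needleful of finger-prick blood identically, because carryover must be judged at matching dilution.
5. Include some first passes in each new project, since this default rests on little evidence.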